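Can more protein make a test less informative? I have been reading about a plant phosphate transporter whose loss makes seedlings leak phosphate. Restoring normal amounts corrects the leak, but heavy overproduction leaves it high, probably because some protein reaches the cell surface and exports phosphate. A working construct looks dead.

Then there is a fluorescent reporter that cells destroy unless a partner RNA shields it. Driven too hard, it shines even without the RNA, probably because degradation cannot keep pace. The mechanisms differ, but in each case oversupply makes two different conditions look alike.

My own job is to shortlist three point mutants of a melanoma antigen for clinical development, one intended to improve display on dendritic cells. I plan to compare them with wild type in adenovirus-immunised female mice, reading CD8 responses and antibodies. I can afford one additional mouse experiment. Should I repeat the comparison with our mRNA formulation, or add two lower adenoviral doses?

I too would be judging proteins where they are made lavishly. The vector corresponds to those strong promoters, and mutant and wild type are the conditions that could merge. I might throw out my best antigen.

Dilution sounds like the cure, but a weaker promoter reduces what each cell makes, whereas less vector possibly just reduces how many cells make it. Whatever the reason, an adenoviral tie can survive titration and still conceal an advantage. The evidence is narrow, so I cannot say how large.

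I will take the mRNA option, starting at 1.5 µg in lipid nanoparticles, intramuscular prime and boost, with ten mice per group. A wild-type pilot must fall between background and the adenoviral response. The display mutant also gets a paired comparison in dendritic cells from six human donors. I will keep any variant that wins reproducibly in either sensitive test and is no worse in adenovirus.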